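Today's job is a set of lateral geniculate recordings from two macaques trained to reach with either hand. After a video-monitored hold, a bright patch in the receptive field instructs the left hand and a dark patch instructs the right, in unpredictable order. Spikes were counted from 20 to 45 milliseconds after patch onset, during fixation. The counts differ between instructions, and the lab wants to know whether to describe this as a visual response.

Brief tuning after a hand instruction makes me think about movements small enough to pass a video threshold. They matter when the animal has had time to register the instruction and begin responding, so that motor commands or feedback enter the spike count. In that case I would try to decode the instruction from each monkey's leftover motion before interpreting anything.

Here the count ends at 45 milliseconds. The visual signal is only just reaching cortex, so an instructed twitch cannot yet have been organized and have influenced the thalamus. Because the order is unpredictable, an anticipatory posture cannot systematically match the coming patch either. Motion decoding would not change my reading of this window.

I will do the ordinary analysis. For each neuron, I will subtract the mean dark-patch count from the mean bright-patch count, test the difference by permuting trial labels, and correct for the number of neurons. I will summarize each monkey and describe the effect as a visual response to the patch's contrast polarity.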